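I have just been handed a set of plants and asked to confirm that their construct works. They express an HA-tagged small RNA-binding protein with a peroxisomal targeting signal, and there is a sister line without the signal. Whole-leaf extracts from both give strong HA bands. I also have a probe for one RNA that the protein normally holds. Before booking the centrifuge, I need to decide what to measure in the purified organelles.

My instinct is to look for a stronger band there, but that requires the protein to persist after entering. HA fusions can deliver plenty of RNA while barely showing in peroxisomes, even with an antibody to the protein itself. So I will let the RNA decide. It must accumulate only in the targeted line's peroxisomes, across replicates, with RNA present in both extracts and similar marker recovery. I will also load more organelle protein for HA than for the marker. There is little precedent for how much, so I will try a series.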